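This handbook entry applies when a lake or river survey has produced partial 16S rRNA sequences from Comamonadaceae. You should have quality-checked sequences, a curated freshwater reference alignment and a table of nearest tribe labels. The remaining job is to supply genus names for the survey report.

1. Treat the labels as provisional. Lhab-A2 apparently combines *Limnohabitans* with *Polaromonas* relatives, so accepting it can inflate *Limnohabitans* counts.
2. Gather references across each tribe, plus near-full-length sequences from cultures of every neighbouring genus. Include *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*, because missing genera cannot reveal misfiled references.
3. **Strip all gaps and realign references and queries together in MAFFT.** Few bases separate these genera, so small curated alignment errors matter, and bootstrapping cannot detect them.
4. Build maximum likelihood and Bayesian trees under a model chosen from the data to assess support.
5. Rerun with the original alignment and with everything cut to your region. Dependable groups survive the length change after realignment.
6. If a tribe splits, follow your sequence's branch, since the parts may represent different genera.
7. Inspect any covered probe sites for corroboration. Within Lhab-A2, *Limnohabitans* has both R-BT065 and Rho-BAL47 targets, while the other lineage has neither. LimA lacks R-BT065 despite being *Limnohabitans*.
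8. Report only family and database label for Lhab-A4, unstable placements or conflicting signatures, because their genus remains unsettled.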